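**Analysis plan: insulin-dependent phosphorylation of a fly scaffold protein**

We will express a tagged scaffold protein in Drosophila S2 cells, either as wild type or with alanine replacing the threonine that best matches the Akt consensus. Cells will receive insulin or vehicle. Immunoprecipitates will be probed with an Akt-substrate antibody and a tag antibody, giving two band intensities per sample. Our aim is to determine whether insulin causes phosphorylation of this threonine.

**Outcome.** We will keep expression near endogenous levels and divide each phospho-signal by its tag signal. Induction will be the insulin ratio minus the vehicle ratio, compared between constructs.

**Interpretation.** A remaining band will not exclude the threonine, because a motif antibody can detect several sites at once. On SIK2 overexpressed in mouse hepatocytes, glucagon induction survives single substitutions and is lost with three or four combined. This has not been established for our scaffold, so the comparison will determine the next step. Any claim about the kinase will require separate inhibitor or knockout experiments.

**Decision rule.** If wild type responds and mutant induction falls to background, we will conclude that the threonine is needed for the signal. If induction persists, we will retain the threonine and map other responsive sites, including partial motif matches, by mass spectrometry of treated and untreated protein. We will confirm candidates on endogenous scaffold with mutant-validated site-specific antibodies. We will then blot combined mutants alongside wild type and single mutants, and select a set that eliminates induction.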